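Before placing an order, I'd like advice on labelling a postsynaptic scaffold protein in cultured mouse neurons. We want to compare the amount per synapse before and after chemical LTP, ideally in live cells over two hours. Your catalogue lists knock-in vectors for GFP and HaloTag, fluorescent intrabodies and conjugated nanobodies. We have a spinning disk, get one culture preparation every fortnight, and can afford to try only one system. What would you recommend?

I'd order the fluorescent intrabody, provided it is validated for your scaffold, as those for PSD-95 and gephyrin are. Choose a transcriptionally self-regulated version to keep background low. It labels endogenous protein in many live neurons, whereas low knock-in efficiency could cost you several preparations.

Deliver it about a week before imaging at 14 to 21 days in vitro. Take three baseline stacks, then image the same synapses every 10 minutes, including mock and APV controls.

Intrabody signal can lag behind rapid changes, so confirm the effect by immunostaining sister coverslips.

If no validated intrabody exists, choose the GFP knock-in. HaloTag is better for following turnover, but protein made after labelling goes unseen. Conjugated nanobodies generally require fixed, permeabilised cells.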